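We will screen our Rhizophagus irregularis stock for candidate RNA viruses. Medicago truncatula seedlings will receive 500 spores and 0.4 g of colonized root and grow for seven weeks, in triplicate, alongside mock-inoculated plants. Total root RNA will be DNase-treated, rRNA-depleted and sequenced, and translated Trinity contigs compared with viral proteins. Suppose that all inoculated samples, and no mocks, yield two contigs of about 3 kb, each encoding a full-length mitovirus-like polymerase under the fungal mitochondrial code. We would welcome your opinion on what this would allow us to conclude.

Tracing these RNAs backwards, their absence from mocks ties them to the inoculum and argues against Medicago transcripts or reagent contamination. The inoculum includes root pieces, so another fungus could have travelled with it. That fungus would need to establish in every replicate and supply enough RNA for full assemblies, which is possible but less likely than an origin in the Rhizophagus colonizing the roots. Passive carryover is a poor explanation after seven weeks of growth.

Further along, DNase makes DNA an unlikely source, although it would leave transcripts of an integrated viral copy. Two genome-sized contigs with intact polymerases, recovered repeatedly, fit autonomous mitoviruses much better than such relics or misassemblies. Ribosomal depletion retains these RNAs, and the mitochondrial code is appropriate, since it reads any UGA codons as tryptophan.

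You could conclude that your stock carries two candidate mitoviruses, most probably in R. irregularis mitochondria, provided the sequences are distinct. That meets the aim of your screen. RT-PCR on cleaned spores, with no-RT and genomic DNA controls, would strengthen the host assignment and exclude integration. The result would not establish complete termini, effects on the fungus or the absence of other viruses.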